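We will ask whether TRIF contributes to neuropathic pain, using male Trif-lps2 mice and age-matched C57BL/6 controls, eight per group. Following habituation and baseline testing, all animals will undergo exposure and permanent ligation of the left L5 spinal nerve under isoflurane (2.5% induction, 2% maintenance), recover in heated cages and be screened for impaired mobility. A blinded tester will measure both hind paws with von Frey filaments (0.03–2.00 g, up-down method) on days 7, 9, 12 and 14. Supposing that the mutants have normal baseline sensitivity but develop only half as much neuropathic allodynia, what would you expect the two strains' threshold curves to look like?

The curves for the left paw should start together and then separate, with the mutants settling about midway between baseline and the ligated controls. As a rough illustration, both strains might begin near 1.2 g, with controls down to about 0.2 g by day 7 and mutants to about 0.7 g, or nearer 0.5 g if "half" is judged on a logarithmic scale. Both curves should then stay fairly flat through day 14. The right paws should remain at or near baseline in both strains.

This shape follows from the timing. Allodynia after L5 ligation develops within the first few days and lasts for weeks, so all four postoperative measurements fall on the plateau. You will see a sustained difference in severity, although you will miss the onset.

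Since there are no sham groups, it is natural to wonder whether the operation itself could sensitise the paws, and do so differently in mice with altered innate immune signalling. To account for this gap, the wound would have to lower paw thresholds by a large fraction of the ligation effect and keep doing so for two weeks. That is unlikely. The incision is in the back, well away from the plantar skin being tested, and any paw sensitivity from the exposure is usually modest and fading by the end of the first week. Both strains receive the same operation, the mobility screen removes animals with obvious motor damage, and generalised sensitisation from illness or poor recovery would also show in the right paws.

The design therefore suits the question. Compare log-transformed thresholds across strain and day, treating the mouse as the experimental unit. A persistent intermediate curve in the mutants would support the conclusion that TRIF contributes to mechanical allodynia after nerve injury in males, with the remainder developing independently of it.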